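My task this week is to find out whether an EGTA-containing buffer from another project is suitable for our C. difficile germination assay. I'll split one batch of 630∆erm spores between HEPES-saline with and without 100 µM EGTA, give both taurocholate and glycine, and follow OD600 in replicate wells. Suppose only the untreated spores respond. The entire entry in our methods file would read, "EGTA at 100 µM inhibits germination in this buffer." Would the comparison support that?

A pair of traces like that arises because these spores germinate with taurocholate and glycine without added calcium, whereas EGTA inhibits them from roughly 2–10 µM upward. My dose is well above that range, so a block would be unsurprising.

The trouble comes when someone treats the chelated well as simple calcium omission and concludes that calcium is a necessary co-germinant. Chelation disturbs any process relying on trace calcium. To address that question, I'd need store-free spores in ordinary buffer, with a separate EGTA titration and matched calcium add-back.

My sentence makes no such claim, though. It names the compound, its concentration, the buffer and the effect. The wells share a spore batch and germinants, and EGTA is the variable I'm testing. Calcium might be a downstream cofactor, it might signal at trace levels, or another metal might be involved, and the sentence would be true in each case.

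I'll run the two conditions as planned. If only untreated spores germinate, I'll file the entry unchanged and keep EGTA out of our routine assay.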